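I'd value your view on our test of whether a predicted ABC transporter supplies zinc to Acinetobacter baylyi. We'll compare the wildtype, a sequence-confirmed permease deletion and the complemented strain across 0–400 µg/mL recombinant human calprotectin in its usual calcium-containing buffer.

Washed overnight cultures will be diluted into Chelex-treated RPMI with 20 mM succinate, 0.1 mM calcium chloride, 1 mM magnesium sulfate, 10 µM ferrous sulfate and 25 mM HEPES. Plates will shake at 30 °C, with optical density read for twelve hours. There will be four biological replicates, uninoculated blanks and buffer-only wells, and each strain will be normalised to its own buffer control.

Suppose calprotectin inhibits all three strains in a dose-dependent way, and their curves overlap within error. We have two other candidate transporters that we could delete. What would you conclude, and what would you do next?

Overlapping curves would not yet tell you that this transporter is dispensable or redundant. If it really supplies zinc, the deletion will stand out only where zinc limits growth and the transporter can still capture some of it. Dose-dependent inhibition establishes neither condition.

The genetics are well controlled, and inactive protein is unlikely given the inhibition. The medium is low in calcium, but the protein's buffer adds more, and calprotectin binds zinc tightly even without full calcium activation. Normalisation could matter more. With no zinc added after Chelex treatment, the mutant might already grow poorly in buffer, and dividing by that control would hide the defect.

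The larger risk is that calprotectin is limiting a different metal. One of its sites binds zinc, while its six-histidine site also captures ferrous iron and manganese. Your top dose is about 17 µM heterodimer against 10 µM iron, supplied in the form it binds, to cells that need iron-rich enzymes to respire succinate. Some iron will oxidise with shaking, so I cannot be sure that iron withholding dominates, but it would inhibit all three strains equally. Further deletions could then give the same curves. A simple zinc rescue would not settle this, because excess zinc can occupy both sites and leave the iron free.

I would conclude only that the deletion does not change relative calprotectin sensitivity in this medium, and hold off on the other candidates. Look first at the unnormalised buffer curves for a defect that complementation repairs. For the repeat, the wildtype needs enough of everything except zinc, so compare the supply of each metal that calprotectin binds. Iron is added at 10 µM, whereas manganese is never restored after Chelex. That makes manganese the stronger suspect, and it could be limiting before any protein goes in. No zinc transporter would overcome that shortage.

I would rerun all three strains across the same doses with manganese chloride at 25 µM, above the protein's maximum capacity of about 17 µM, and without added zinc. Success with this adjustment is mixed across laboratories, so check in a short pilot that the concentration suits A. baylyi. Alongside, run the manganese-supplemented series with 25 µM zinc too.

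If the deletion now lags behind the wildtype and complemented strain, and zinc closes the gap, you have good evidence for zinc uptake. If the curves still coincide, iron withholding remains to be excluded before you infer redundancy.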